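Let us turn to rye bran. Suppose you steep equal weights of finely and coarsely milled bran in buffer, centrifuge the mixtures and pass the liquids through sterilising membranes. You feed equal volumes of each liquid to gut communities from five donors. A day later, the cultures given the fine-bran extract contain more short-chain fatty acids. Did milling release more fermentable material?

That is the sensible reading. We would hesitate if the bran itself were in the tubes, because particles can slightly increase acid production without supplying food, and finer ones increase it more, even amid plentiful glucose. Not every laboratory finds this, so you would test it with inert beads, varying size and mass in sugar-containing medium.

But remember what our cultures received. The membranes held back the particles, and only the extracts reached the microbes. Go ahead and compare yields within donors, and attribute the gain to what milling released into solution.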